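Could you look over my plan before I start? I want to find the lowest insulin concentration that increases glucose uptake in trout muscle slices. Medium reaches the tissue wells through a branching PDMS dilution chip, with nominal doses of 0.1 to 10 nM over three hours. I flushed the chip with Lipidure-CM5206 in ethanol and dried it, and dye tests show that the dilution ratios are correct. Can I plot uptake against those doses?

That plot could make the muscle look less sensitive than it is, because PDMS coated from ethanol can adsorb protein much like bare PDMS. Coat a bonded chip with 0.5 wt% Lipidure in 1:9 (v/v) ethanol/chloroform instead, using 71 mg in 1 mL plus 9 mL. Chloroform swells PDMS, which probably anchors the polymer. Fill and drain briefly in a fume hood, dry to constant mass, sterilise and rinse. The evidence is limited to albumin, so measure insulin at the outlets, especially at your lowest dose, before plotting anything.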